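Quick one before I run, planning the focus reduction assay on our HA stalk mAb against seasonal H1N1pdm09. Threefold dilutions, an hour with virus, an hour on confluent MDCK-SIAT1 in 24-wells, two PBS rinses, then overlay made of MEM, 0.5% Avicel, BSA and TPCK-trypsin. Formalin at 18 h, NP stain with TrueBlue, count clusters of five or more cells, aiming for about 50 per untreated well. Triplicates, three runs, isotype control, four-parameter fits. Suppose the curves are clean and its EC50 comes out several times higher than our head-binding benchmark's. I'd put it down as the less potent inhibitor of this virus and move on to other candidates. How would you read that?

What that EC50 means depends on when each antibody is present. Both get an hour with virus and an hour on cells, then you rinse and add an overlay without antibody. You are therefore mainly measuring how well they prevent the first infection.

Several parts of this look fine. Avicel limits stray secondary foci, trypsin permits local spread, and about 50 foci per well should be countable. The five-cell threshold could hide small foci, but with antibody removed, both arms should spread similarly once infected. Nor should rinsing abolish stalk activity, since antibody already bound to a virion can accompany it into the endosome and block fusion.

However, the washout need not cost both antibodies equally. A typical head binder blocks attachment, so your format captures its main action. A stalk antibody can also act on progeny virus by blocking HA0 cleavage by trypsin and hindering release, partly by obstructing neighboring neuraminidase. Those actions require antibody during the remaining incubation, when yours is absent. Stalk epitopes are also less accessible on packed virions, so a short exposure may favor the benchmark. Clean curves and an isotype control would reveal none of this, and the bias could plausibly account for a severalfold gap.

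I would read your result as weaker entry inhibition under these conditions, and I am fairly sure that dropping the antibody on that basis risks discarding a useful candidate. Make one change: add a parallel arm with each antibody, including the isotype, kept in the overlay at its matching concentration, and read stained area alongside counts because foci may shrink. If the gap persists, calling it the less potent inhibitor of this virus in culture is reasonable. If it largely closes, keep the candidate.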